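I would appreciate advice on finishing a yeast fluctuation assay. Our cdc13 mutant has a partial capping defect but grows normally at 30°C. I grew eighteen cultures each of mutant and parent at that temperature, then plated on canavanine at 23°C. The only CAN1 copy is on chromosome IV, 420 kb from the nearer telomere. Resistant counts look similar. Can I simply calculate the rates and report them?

The standard approach compares rates at one reporter, and its weakness is that position can matter. In normally growing capping mutants, occasional long single-stranded tracts can roughly quadruple mutation 50 kb from an end, with the effect dying out around 90 kb. Your reporter is 420 kb away, so that concern does not apply.

Go ahead. For each culture, solve μ = f/ln(Nμ), using resistant frequency f and final population N. Compare the medians with 95% confidence intervals. If they agree, report no detectable change at this locus.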